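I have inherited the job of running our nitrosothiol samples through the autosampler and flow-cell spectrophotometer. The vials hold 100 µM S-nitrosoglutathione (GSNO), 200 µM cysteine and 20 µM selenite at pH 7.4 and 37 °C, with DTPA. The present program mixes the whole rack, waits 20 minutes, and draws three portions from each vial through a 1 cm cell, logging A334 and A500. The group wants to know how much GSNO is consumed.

A quick calculation from that program could claim that plenty of GSNO survives when none does. I expect it to disappear within roughly five minutes, while the vials are still waiting. Broadly absorbing secondary products form afterward and level off, so three agreeing readings would prove nothing. My starting signal is only about 0.09. If products leave 0.04 after subtraction of A500, total loss will read as about 55%.

I therefore need to watch one vial continuously. I will recirculate GSNO alone for a starting value, add selenite followed by cysteine, and save a spectrum twice a minute for 30 minutes.

Taking A as A334 − A500, I will find the lowest point and calculate consumption as 1 − A_min/A_start. If the signal climbs afterward, I will write "at least" before the figure, since product formation may overlap the decay. I will also note when the low point occurs and whether the GSNO band is gone.

A vial without GSNO can expose product absorbance, but I cannot simply subtract it, because GSNO may change what forms.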